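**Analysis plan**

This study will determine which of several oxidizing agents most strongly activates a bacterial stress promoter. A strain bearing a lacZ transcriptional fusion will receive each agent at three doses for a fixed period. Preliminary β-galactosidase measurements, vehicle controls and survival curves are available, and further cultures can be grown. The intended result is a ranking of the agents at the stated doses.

**Primary outcome.** Agents will be ranked by transcript induction. Activity alone is unsuitable because oxidants can depress reporter function unequally, without any sign in vehicle, promoterless or survival controls.

**Calculation.** At least three independent cultures will each supply paired RNA and extract. We will quantify lacZ and the native transcript, verifying reference stability, near-complete amplification efficiency and negligible signal without reverse transcriptase. Defining ΔCt as target minus reference Ct, we will compute induction as 2^(ΔCt vehicle − ΔCt agent).

**Eligibility of enzyme data.** Because existing evidence does not establish harmless concentrations, every dose must meet two conditions. First, extract from untreated cells must retain its activity, relative to vehicle, through a full-length exposure without reducing agents. Second, an identically treated unregulated fusion must maintain its activity relative to lacZ mRNA. Any loss exceeding replicate variation will prompt retesting at a lower dose or comparison of all agents by RNA alone.

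**Reporting.** Background-subtracted specific activity ratios will accompany the transcript results, with failing doses flagged. We will not rescale them by extract retention, which does not represent intracellular exposure.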